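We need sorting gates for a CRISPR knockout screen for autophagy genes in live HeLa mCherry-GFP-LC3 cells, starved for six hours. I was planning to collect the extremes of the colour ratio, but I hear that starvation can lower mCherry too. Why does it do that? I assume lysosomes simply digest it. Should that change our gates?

Flattened ratios arise when both colours fade together, as in MCF-7 after six hours' starvation. Those losses largely require lysosomal acidification and not the proteasome. Digestion is the leading explanation for red loss, though slower reporter production may play a part. Reports vary by lab, so pilot your HeLa cells fed and starved, with and without bafilomycin A1. Constant red justifies ratio gates. If bafilomycin-sensitive red loss flattens the ratio, score each channel as 1 − (starved/fed with LC3)/(starved/fed without LC3), using parallel mCherry-GFP cells as a working correction. Then gate on green against red, collecting cells that retain both.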